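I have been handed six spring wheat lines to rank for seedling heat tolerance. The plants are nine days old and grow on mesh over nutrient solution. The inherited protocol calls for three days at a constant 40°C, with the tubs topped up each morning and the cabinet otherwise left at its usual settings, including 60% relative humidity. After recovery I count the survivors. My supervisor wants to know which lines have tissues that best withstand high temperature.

What will actually kill these plants? Full tubs don't guarantee hydrated shoots, because leaves can lose water faster than roots supply it. Young hydroponic rice can die this way during days of heat, and can survive better in saturated air despite losing evaporative cooling. My ranking might largely reflect water retention.

So I need every line heated at both 60% and near-saturated humidity. The rice evidence is narrow, and I must establish the direction in wheat myself. I'll pilot durations that leave some plants alive and some dead, then run three independent experiments with about 50 seedlings per group, scoring after ten days of recovery.

I'll also follow leaf relative water content for at least 36 hours. That is 100 × (fresh weight − dry weight)/(turgid weight − dry weight), with turgid weight taken after overnight soaking. Leaf and solution temperatures need logging too. If plants at 60% are no hotter but dry out and die more, dehydration probably outweighs cooling.

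A lead that shrinks in saturated air points to water retention. Lines that stay ahead are my supervisor's best candidates.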